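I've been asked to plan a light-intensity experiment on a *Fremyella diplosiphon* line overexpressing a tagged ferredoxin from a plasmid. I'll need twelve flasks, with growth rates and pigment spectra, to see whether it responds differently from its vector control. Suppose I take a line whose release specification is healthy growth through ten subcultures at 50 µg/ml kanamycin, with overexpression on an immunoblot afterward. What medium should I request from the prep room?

Overexpression in this organism makes me think of the apcA-driven bolA plasmid. Cells carrying it lyse at ordinary kanamycin doses, sometimes after a few apparently good transfers, and other proteins might behave similarly. With an untested construct, I would passage a dilution series before committing to a medium.

But a line meeting this specification has already cleared that hurdle. Ten subcultures cover the concern about delayed lysis, and the blot afterward covers the concern that the survivors have stopped expressing. Cutting the antibiotic would solve nothing and might let plasmid-free cells persist.

So I can set this up normally. I'll grow starters of the line and its vector control, then inoculate three flasks of each at both light intensities, all at the same density. I'll follow growth at 750 nm, take spectra at matched densities and save pellets to document expression under each light level. One batch of medium will keep the comparison even.

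I'll ask the prep room for buffered BG-11 with 50 µg/ml kanamycin.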